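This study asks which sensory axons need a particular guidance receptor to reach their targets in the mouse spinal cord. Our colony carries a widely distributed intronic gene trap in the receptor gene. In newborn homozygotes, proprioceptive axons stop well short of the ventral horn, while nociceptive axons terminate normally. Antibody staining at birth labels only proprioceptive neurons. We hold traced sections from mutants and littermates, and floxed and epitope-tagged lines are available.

Conclusions about necessity will rest on a germline deletion. The trap retains its coding exons, so transcripts that bypass the cassette could sustain nociceptive axons despite the severe proprioceptive defect.

1. We will confirm that recombination of the floxed allele disrupts the coding sequence early, then breed carrier males to Sox2-Cre females. Deletion carriers will be backcrossed to the trap's background for five generations, and Cre will be bred out.

2. Heterozygotes will be intercrossed. Assuming normal viability, 40 pups give about a 90% chance of at least six nulls and six wild types.

3. Protein loss will be verified by western blot with a validated antibody. Trap tissue will be assayed for correctly spliced transcript and full-length protein, since phenotypes give only indirect evidence of residual function.

4. The primary analysis will compare termination depth among newborn deletion, trap and wild-type mice for each axon class, scored blind with the animal as the unit. Heterozygotes will be analyzed separately.

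5. Nociceptor expression will be reassessed at embryonic stages and birth using the tagged line. Imaging will include axons, where protein could have escaped our earlier staining.

6. A nociceptive defect in the deletion will establish that both classes require the gene. Normal nociceptive projections in the deletion will support selectivity for this readout and age. If the alleles agree throughout, we will retain the trap.

7. To locate the protein's source, we will delete the gene in candidate populations singly and jointly, because neighbors may compensate. These mice will carry one floxed and one deleted allele, with deletion heterozygotes as the baseline and nulls as the reference for severity.

Interim reports will state only that no nociceptive defect was detected with the trap allele.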